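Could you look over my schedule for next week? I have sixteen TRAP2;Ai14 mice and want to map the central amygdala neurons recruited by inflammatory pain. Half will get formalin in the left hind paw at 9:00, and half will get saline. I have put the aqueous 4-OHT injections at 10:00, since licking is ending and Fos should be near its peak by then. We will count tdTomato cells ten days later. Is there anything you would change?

I would move the 4-OHT to 14:00. Restraint and a needle in the paw activate the central amygdala by themselves, and the CreER they induce lingers. Dosing at 10:00 risks marking those cells permanently in both groups, and your controls cannot tell you which red cells in a formalin mouse are the unwanted ones. Expect saline labeling to remain raised at two hours but approach baseline at five, while formalin activity persists.

Habituate the mice for five days, house them singly from three days before labeling until the day after, and avoid general anesthesia. Give 50 mg/kg intraperitoneally, freshly made at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.

The evidence for exactly five hours is preliminary, so first try formalin and saline at two and five hours, plus 4-OHT alone. Keep the delay that brings saline close to that baseline while formalin stays high, even if it yields fewer cells. Late dosing may miss neurons active only during acute pain, so shorten the wait if those are your real target.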